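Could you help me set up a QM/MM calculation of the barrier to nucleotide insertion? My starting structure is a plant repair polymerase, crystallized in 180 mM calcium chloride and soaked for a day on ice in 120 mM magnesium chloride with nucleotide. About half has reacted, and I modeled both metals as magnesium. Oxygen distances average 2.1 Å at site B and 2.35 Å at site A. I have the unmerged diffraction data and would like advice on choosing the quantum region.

Settle the identity of metal A first, because your barrier depends on it. It could still be 70-80% calcium, in which case you would be computing magnesium chemistry from a largely calcium geometry. Magnesium at B does not exclude this, and neither does product that accumulated before freezing.

1. Rebuild A with calcium at 0.7 and magnesium at 0.3. Refine with total occupancy at most one and B-factors resembling the ligands', leaving site B and the reacted fraction independent. Evidence for that ratio is limited, so try other starts too.

2. Revisit your magnesium-only model for positive difference density or a low B-factor. Your 2.35 Å distances fit calcium or sodium, but only calcium adds scattering.

3. Make an anomalous map from the unmerged data. A peak at A supports calcium. Trust a blank only if sulfur or phosphorus is visible.

4. If calcium dominates, preferably obtain a structure grown without it. Otherwise, substitute magnesium computationally, relax the site, and disclose the substitution.

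Then define a quantum region covering both metals, their ligands, the primer terminus and the triphosphate.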